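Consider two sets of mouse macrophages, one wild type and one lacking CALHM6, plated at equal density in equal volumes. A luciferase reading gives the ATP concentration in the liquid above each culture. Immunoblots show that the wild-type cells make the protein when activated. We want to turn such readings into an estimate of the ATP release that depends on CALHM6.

Let C be ATP concentration, V volume, b background release, N the number of surface channels, q the release associated with each, and k the breakdown constant. A simple model is

dC/dt = (b + Nq)/V − kC.

A blot measures total protein, whereas the signal depends on N. CALHM6 is mostly intracellular, so N is probably tiny before recruitment. This would explain why brief calcium chelation, effective for CALHM1, produces no detectable CALHM6 signal.

When k is small, the channel's contribution approaches the time integral of Nq/V. We therefore need recruitment, protection and time. To encourage recruitment, apply 50 µg/ml poly(I:C) and 100 ng/ml LPS in medium with normal calcium. To reduce k, include 1 mM ARL 67156 from the outset. To integrate, wait three hours at 37°C without exchanging the medium.

Stimulation also changes b. Assuming it does so equally in both genotypes, inhibitor-only controls give

Dependent release = (stimulated − control wild type) − (stimulated − control knockout).

Evidence for this recipe is limited, and the subtraction cannot establish passage through the pore. Check b for lysis using LDH, and k using spiked ATP.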